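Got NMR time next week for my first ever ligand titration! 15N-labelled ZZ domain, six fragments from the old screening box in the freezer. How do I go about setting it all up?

Screen all six by HSQC, then titrate the binders.

1. Check the old fragments by LC-MS or proton NMR, and make 100 mM stocks in deuterated DMSO. Test solubility and pH at 2 mM in buffer.
2. Prepare seven 550 µl samples of 50 to 100 µM protein in 20 mM Bis-Tris pH 6.8, 100 mM NaCl, 0.5 mM TCEP and 5% D2O. Avoid EDTA, which strips the domain's zinc.
3. Record HSQCs at 25 °C before and after adding 1 mM fragment, using the seventh sample for matched DMSO controls. Retest any thiol or thione hit freshly dissolved, with fivefold excess neutralised TCEP over fragment, since disulfides formed in DMSO might oxidise the zinc-bound cysteines and mimic binding.
4. Titrate hits into fresh protein, doubling from 50 µM to 2 mM, allowing about 30 minutes per spectrum.
5. Fit several shifting peaks for Kd, accounting for ligand depletion.

Try to get one HSQC beforehand to confirm folding.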